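A hundred joules per square meter is a customary ultraviolet dose for testing whether bacteria can be made to mutate. Some pseudomonads show almost nothing at that dose, yet respond strongly to a far smaller one. Probably the large dose kills the cells you hoped to count.

Polymer chemists meet something similar. Add excess diaminopropane to crosslink an acetoacetate resin, and the product softens at a lower temperature, probably because half-attached linkers close into rings instead of bridging chains. The mechanisms differ, but each response climbs and then drops.

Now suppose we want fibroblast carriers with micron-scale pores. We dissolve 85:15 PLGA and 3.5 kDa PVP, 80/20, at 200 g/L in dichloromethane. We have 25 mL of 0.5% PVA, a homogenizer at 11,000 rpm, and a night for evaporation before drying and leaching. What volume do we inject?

You may want to inject very little, so that the droplets harden as fast as possible and trap the PVP. Notice that you are choosing an extreme without seeing the middle, which is how peaks get missed. Hardening speed is our ultraviolet dose, or our linker excess. Push it, and we get tiny pores, possibly because the PVP domains have no time to grow. We might then blame a perfectly good porogen.

Here, easing off means adding oil. Dichloromethane saturates water at roughly 1–1.5% by volume, and you need to be somewhat above that. Expect submicron pores at 1%, micron-scale pores at 2–2.5%, and few or small ones from 3%. So inject 0.5 mL. The evidence is narrow, so run 1.5%, 2.5% and 3% alongside, and compare them by electron microscopy.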